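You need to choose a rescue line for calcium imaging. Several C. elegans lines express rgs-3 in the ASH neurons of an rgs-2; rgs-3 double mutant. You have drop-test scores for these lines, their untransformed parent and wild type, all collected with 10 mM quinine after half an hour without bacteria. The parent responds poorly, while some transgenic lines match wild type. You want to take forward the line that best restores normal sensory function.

Establish how each line behaves over at least an hour off food before choosing. RGS mutants start out looking unresponsive and later become hypersensitive, with singles changing by about 30 minutes and the double at 45 to 60. Restoring one gene may simply bring that change forward. A line that looks normal at your one dose and time could be hypersensitive, and its apparently insensitive parent could become so shortly afterward.

1. Assemble the transgenic lines, the parent, both single mutants and wild type. The rgs-2 single mutant is the benchmark for complete replacement of rgs-3.
2. Assign separate worms from every strain to waits of 10, 30, 45 and 60 minutes. This is the most important change. Stagger the transfers so that scoring stays close to schedule.
3. Present buffer, 1 mM or 10 mM quinine ahead of advancing animals, and count reversals within four seconds of contact. The low dose exposes hypersensitivity that the high dose hides.
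4. Collect 40 or more animals per condition over three days. Increase this if candidates differ by less than about 20 percentage points.
5. Calculate each strain's response fraction minus that of wild type at the same dose and wait. A single control value will not do, because wild type responds less as it fasts.
6. Graph these values over time, test the genotype-by-time interaction, and add later points wherever a curve is still going up.
7. Select the line whose curves best match rgs-2 at both doses. Pick imaging times from the curves, verify the behavior at those times in new animals, and state dose and wait with every result.

Imaging can then test whether poor avoidance accompanies excessive ASH signaling. Treat the suggested times as provisional, since they cover only quinine and this gene pair, and the cause of the double mutant's lag has not been tested directly.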